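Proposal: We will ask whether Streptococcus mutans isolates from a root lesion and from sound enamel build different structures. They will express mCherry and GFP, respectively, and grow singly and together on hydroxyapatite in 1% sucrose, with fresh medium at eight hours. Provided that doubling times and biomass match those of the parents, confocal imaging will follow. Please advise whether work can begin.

Review: The groups differ in two respects at once, their origin and the modification that makes them visible. A modification can change what it is meant to reveal, and needn't do so equally in every recipient. Here, clumping induced in the red strain would be reported as a trait of the lesion isolate. If the enamel isolate clumps naturally, a real difference could vanish instead.

This is a live possibility in sucrose-grown S. mutans, where an mCherry construct can aggregate one isolate and spare another. Nobody knows why or how often. Matching growth and biomass cannot clear a label, because neither measures shape.

Please add a preliminary stage. Make GFP and mCherry versions of each isolate, and image them singly alongside both parents with a shared, spectrally separate counterstain. Take at least five stacks per sample in three independent experiments. Exclude any version whose form, coverage or thickness consistently falls outside its parent's replicate variation. Only then assign colors: if mCherry alters just the lesion isolate, make that one green and the enamel isolate red.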